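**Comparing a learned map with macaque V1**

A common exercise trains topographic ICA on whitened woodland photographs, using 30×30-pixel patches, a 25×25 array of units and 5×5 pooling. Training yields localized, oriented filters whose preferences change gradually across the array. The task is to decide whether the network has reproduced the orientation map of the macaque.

A quick pinwheel count would credit the network with organization it probably lacks. The array is a fair substitute for cortex only if it maps the image smoothly throughout. Topographic ICA does so only locally, and its separate domains tend to pile onto the same image locations.

Make the map in image coordinates instead. Discard Gabor fits with mean absolute error beyond 12.5% of the filter's range, and mark each survivor's center with a cyclic orientation color, without smoothing. Expect intermingled colors.

To quantify this, form four, five and then six equal orientation classes. Bin each class's M centers into B ≈ M equal squares and evaluate D = Σ p log(pB) over the nonzero bin fractions p. Compare it with 10,000 uniform random placements of M points.

Unremarkable values show no domains, and the lowest 5% indicate the reverse of clustering. High values need an orientation shuffle to exclude uneven center density. Check sensitivity on simulated domains before accepting a negative, and count pinwheels only where domains persist in image coordinates.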